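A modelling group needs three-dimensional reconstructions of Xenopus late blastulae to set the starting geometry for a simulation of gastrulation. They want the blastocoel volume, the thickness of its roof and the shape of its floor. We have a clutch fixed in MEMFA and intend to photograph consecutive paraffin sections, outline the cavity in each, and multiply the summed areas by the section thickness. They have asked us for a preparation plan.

A paraffin section holds together well only where wax has entered the tissue. Wax must replace xylene, which must first have replaced alcohol. Any region that retains alcohol is poorly supported and can fall out, and a hole in the blastocoel floor would then inflate the calculated volume.

Clearing time should therefore follow the slowest region to exchange. Diameter alone suggests 30 minutes, as does the customary warning about brittleness. But if packed yolk exchanges slowly, it needs much longer, especially when only an hour of wax follows. This premise is untested, although it fits qualitative experience that overnight clearing improves sections of these stages.

The schedule follows from that reasoning. Hold the embryos in 70% ethanol for 24 hours, and remove the remaining water with an hour of absolute ethanol and an hour of absolute isopropanol. **Replace the alcohol with pure xylene for 12–16 hours.** Infiltrate at 65°C for one hour, embed, and section at 8–10 μm.

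That range is not a proven optimum, so confirm on spare embryos that floor and roof remain whole before reconstructing anything.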